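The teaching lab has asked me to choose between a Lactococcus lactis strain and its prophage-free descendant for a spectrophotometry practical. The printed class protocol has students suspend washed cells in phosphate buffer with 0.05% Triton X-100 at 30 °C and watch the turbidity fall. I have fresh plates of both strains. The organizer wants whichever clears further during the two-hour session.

My first thought is that Triton can conceal differences between relatives like these by permeabilizing their membranes. If I were asking whether curing changes the cells' own tendency to lyse, I would test two temperatures with and without detergent, looking especially at plain buffer at 37 °C.

But the students will be using Triton at 30 °C, so clearing in that mixture is exactly the property I need. A difference that appeared only without detergent would have no bearing on my choice. I'll run their protocol as printed.

That means growing three separate cultures per strain to about OD600 0.6, washing once and resuspending in the class mixture at about 0.7. I'll use their spectrophotometers, blank with the same mixture, and mix and read every 15 minutes for two hours. Each culture's score will be 100 × (1 − final OD/starting OD).

If one strain leads by more than the spread among cultures, and does so again another day, I'll recommend it. Otherwise they can have whichever is easier to grow.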